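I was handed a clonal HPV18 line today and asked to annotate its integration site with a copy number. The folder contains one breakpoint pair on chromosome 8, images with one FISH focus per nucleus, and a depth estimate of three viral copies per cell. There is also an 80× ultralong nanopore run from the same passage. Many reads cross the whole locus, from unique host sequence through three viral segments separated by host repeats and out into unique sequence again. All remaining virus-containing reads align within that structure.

My first question is whether any copies could lie outside the mapped structure. That happens when a line carries a virus-only tandem array alongside its virus-host array. The tandem array has only two host junctions, so shallow sequencing can overlook it, and a single FISH focus would not reassure me. With only that evidence, I would want a single-cutter Southern blot and fiber-FISH before giving the site a number.

Here, though, I have deep coverage and individual molecules that run across the entire locus. I can count three viral segments on them directly, and no viral reads are left over. A tandem array would have produced reads running from one viral genome into the next, whether or not they reached its host junctions. Those reads would not fit this structure.

There is nothing to apportion, so I will annotate it in the ordinary way. I will build a consensus from the spanning reads, mark the junctions, and record three HPV18 copies alternating with host DNA on chromosome 8, along with the passage number.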